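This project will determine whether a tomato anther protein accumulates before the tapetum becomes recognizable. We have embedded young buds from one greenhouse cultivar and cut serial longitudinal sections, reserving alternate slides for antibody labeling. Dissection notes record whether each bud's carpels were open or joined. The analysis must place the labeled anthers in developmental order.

The conventional analysis would convert carpel appearance into a whole-flower stage and look up the anther's anatomy, but a slowly changing carpel can look much the same across several anther stages. In short-day tobacco, carpels stay unfused for about two days after the inner tapetum appears. A similar overlap here could make a tapetal protein seem to precede the tapetum. We will establish the tomato sequence directly, since tobacco's timing may not transfer.

For every bud, we will record carpel fusion, inner tapetum and outer tapetum as independent variables. Touching tips will count as unfused while their epidermises remain distinct. Pistils shorter than 3 mm will be measured in sections.

We will plot each variable, together with antibody signal, against pistil length. Buds whose organs suggest different stages will stay in the dataset because they expose unreliable markers. If open carpels occur both with and without a tapetum, we will drop them as a predictor. We will call the protein early only where adjacent sections of the labeled anther lack both tapetal layers.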